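On casein agar at 30 °C, Aspergillus oryzae grows over the clear halo made by its secreted proteases, so the halo is hard to measure. If you score plates straight from the incubator, you risk underrating or missing a producer.

Holding the plates in the cold before scoring is a workable way to get readable halos. It costs an extra week, and it isn't established that it beats earlier scoring or other hold times.

Spot 1,000 conidia per strain on Czapek-Dox agar with 1% casein or 1% skim milk in place of sodium nitrate, and include a known producer. Grow the plates for 3 days at 30 °C, mark the colony edges, and then hold them for 7 days at 4 °C. Read skim milk plates directly. Flood casein plates with 0.4 M trichloroacetic acid just before reading, which reveals the halo but ends the assay. Record both colony and clearing diameters, because a weak producer can also grow more slowly on casein.

The likely explanation, though untested, is that the mycelium spreads fast enough to cover the clearing, and cold stops the colony while enzyme already secreted keeps diffusing and digesting. It is also possible that clearing lags because older mycelium releases protease late, including during the hold. Don't read the final halo as a record of the first three days alone.

A weak producer can still score negative after the hold. It can clear nitrate-free skim milk yet leave no halo on casein or on skim milk with 0.6% sodium nitrate, so use nitrate-free skim milk when looking for weak activity. Confirm important negatives and differences by assaying culture supernatants.

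This schedule can qualitatively distinguish related A. oryzae strains with a large, severalfold difference in protease activity. Whether it resolves small differences or works for other fungi isn't established.

To check whether your strains need the hold, plate them in replicate alongside a known producer and uninoculated controls. Measure colonies and clearing on days 2 and 3 at 30 °C, then after the hold. Use skim milk, or a separate casein plate for each reading. This shows whether the hold helps, but not why. If colonies keep spreading in the cold or the known producer fails to clear, assay supernatants instead.

Score directly at 30 °C if you are comparing growth, or if every strain already clears well beyond its colony and you want that day's result. Plain clearing settles a yes for that strain, but a missing halo doesn't settle a no. If any strain's halo becomes readable only after the cold, use one fixed hold for every strain.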